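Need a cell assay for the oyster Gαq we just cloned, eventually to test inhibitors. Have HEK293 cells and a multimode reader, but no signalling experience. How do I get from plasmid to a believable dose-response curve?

I'd express it in Gαq/11 knockout HEK293 cells, stimulate a cotransfected M3 receptor with carbachol, and measure IP1 with an HTRF kit. Get the knockout line first, because your cells' own Gαq/11 would mask the oyster protein, and check that your reader supports HTRF.

- Transfect six-well cultures with about 1 µg M3 and 0.3 µg of the Gα folding chaperone RIC-8A, plus 0.5 µg oyster Gαq, human Gαq or empty vector. Use a mammalian expression vector and leave Gαq untagged, since terminal tags can disrupt function.
- Nematode Gαq can need both RIC-8A and extra M3 to respond. That doesn't hold everywhere, so check for oyster by also omitting each and both in the pilot, with matched controls lacking Gαq.
- After 24 to 48 hours, transfer about 15,000 cells per well to a white 384-well plate in the kit's stimulation buffer, whose lithium lets IP1 accumulate.
- Add ten half-log carbachol dilutions from 100 µM, plus buffer alone, in triplicate. Incubate for an hour at 37 °C, then add detection reagents.
- Convert readings using the standard curve (signal falls as IP1 rises) and fit a four-parameter logistic.

Believe it when vector stays flat, human responds, and the oyster EC50 repeats within about threefold over three days. If only human works, titrate the oyster DNA, check expression and try codon optimisation.

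For inhibitors, preincubate for 30 minutes and stimulate at the EC80, keeping DMSO constant. YM-254890 is a good reference on human Gαq. Without HTRF, an NFAT luciferase reporter is a cheap alternative, though more prone to compound artefacts.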